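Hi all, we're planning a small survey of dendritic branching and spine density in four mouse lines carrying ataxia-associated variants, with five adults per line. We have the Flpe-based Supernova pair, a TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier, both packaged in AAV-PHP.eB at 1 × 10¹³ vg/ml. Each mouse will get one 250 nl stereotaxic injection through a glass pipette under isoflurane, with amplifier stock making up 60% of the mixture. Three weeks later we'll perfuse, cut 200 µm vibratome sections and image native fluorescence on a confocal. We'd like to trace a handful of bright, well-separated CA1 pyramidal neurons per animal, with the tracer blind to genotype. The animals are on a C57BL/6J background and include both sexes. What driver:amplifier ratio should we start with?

Your amplifier dose is fixed at 150 nl of stock, or 1.5 × 10⁹ genomes, so the driver is what controls sparseness. PHP.eB works in C57BL/6J, and local injection doesn't depend on crossing the blood-brain barrier anyway. Three weeks should allow enough feedback amplification for native fluorescence. Your 200 µm sections will truncate some arbors, but that affects which cells you trace rather than the ratio.

It is tempting to use a modest dilution, such as 1:100, and trust the low TRE leak to select a few cells. But that still puts 15 million driver genomes into a tightly packed cell layer. AAV terminal repeats can add promoter activity, and recombination events accumulate over the three weeks. You could get beautiful fluorescence with hopelessly overlapping dendrites, or find isolated cells only at the injection's edge.

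Would much greater dilution make the cells dim? It should mainly make them fewer, because once Flpe has switched on the abundant amplifier, tTA sustains expression. Flpe is a relatively inefficient recombinase, so you could overshoot and get none, but 1:10,000 still supplies 150,000 driver genomes when you want only a handful of cells.

All this assumes that labelling actually depends on the driver. Some amplifier genomes can recombine during plasmid growth or packaging, and at your dose even a tiny fraction could set a floor that no driver dilution would lower. I can't tell whether your batch has that problem, but omitting the driver would show it.

I would start at 1:10,000 driver:amplifier, made from 6 µl of amplifier, 3 µl of driver prediluted 1:5,000 and 1 µl of vehicle. I'm fairly confident that strong dilution is right, but the optimum could lie tenfold either way. Before using the variant lines, inject a few spare wild-type mice at that ratio, at 1:1,000, at 1:100,000 and with amplifier alone, and read them at the full three weeks.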